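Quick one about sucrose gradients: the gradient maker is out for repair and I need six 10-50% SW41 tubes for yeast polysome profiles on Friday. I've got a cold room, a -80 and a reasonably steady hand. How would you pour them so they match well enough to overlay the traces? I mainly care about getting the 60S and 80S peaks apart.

I'd pour frozen step gradients and let them diffuse overnight, which gives very well matched tubes.

- Make 20 ml each of 10, 20, 30, 40 and 50% sucrose in your usual gradient buffer, mixing the middle three from the 10 and 50% stocks.
- Pipette 2.2 ml of 50% into each tube and freeze upright at -80 for about 15 minutes, until solid. Repeat with each lighter layer, working quickly. The 11 ml total leaves room for the sample.
- Cover and store at -80, then stand them in the cold room on Thursday evening for 12 to 16 hours, away from vibration.
- On Friday, load equal volumes containing about 5 to 10 A260 units. Check that the tubes are balanced and filled to within a few millimetres of the rim, then spin at 39,000 rpm for 2.5 hours at 4 °C.

For separating 60S from 80S, stay near 5 units, because an overloaded 80S peak swallows the 60S. Extending the spin to 3 hours also helps, at the cost of the heaviest polysomes.

If freezer space is tight, layer the same steps unfrozen on Thursday and leave them overnight in the cold room. Either way, pour eight so you have two spares.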